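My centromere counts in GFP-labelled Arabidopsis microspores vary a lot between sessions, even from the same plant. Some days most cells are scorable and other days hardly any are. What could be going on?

My best bet is that you're sampling different developmental stages on different days. Centromere dots are easiest to score in a fairly narrow window of late uninucleate microspores (enlarged and vacuolate, with one decondensed nucleus), and spores within a bud are roughly synchronous, so one bud can be excellent and its neighbour useless.

These are the causes I'd consider, in order:

1. Bud stage varies. Younger spores may have no reporter signal yet, particularly with the WOX2 promoter. Until the mid-uninucleate stage they can also carry a green autofluorescent dot that mimics a centromere. Older pollen has more wall autofluorescence, dots double during the first mitosis, and CENH3 is then lost from the vegetative centromeres. Mount five or six successive buds separately, measure them, and check their stage with DAPI. The early pattern may not hold in every line, so image nontransgenic buds at identical settings and find the size where any false dot has gone and your reporter is clear. Then pick that size each time, along with one bud on either side.
2. The mount varies. Too much liquid lets spores drift or sit deep, while hard squashing or drying kills them. Use dissected anthers in a fixed volume, around 10 µl of the same buffer, with a No. 1.5 coverslip. Seal it and image within about 20 to 30 minutes.
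3. The imaging varies. Reload settings from a good session, clean the objective, and find cells in transmitted light to limit bleaching. Cover the whole nucleus in 0.3 to 0.5 µm steps, and count through the slices, since projections merge dots.
4. The plant's condition varies. Heat, drought and age all affect microspores, so use well-watered plants early in flowering and sample at a consistent time.

To tell these apart in one session, image a root tip known to express GFP and then the bud series. A dim root points to the microscope. A good root with only some good buds points to stage. Collapsed spores, or a slide that worsens as you watch, point to mounting. If every bud is poor despite careful mounting, try a younger plant.

Also check whether the reporter is homozygous, as segregation can leave some spores dim. Score only intact, correctly staged cells by a fixed rule, and record the fraction rejected. If clear cells still give inconsistent counts, check a known diploid alongside and use DAPI chromosome spreads as an independent test.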